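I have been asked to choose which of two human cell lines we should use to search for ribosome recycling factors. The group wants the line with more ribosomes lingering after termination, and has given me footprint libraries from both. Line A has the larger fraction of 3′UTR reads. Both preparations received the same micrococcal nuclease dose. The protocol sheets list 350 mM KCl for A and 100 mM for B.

The two lines were digested at different salt concentrations, which alone could produce this ranking. I cannot assume A passed a tougher wash: 3′UTR footprints endure salt but are readily digested, so 350 mM tends to leave more. Before choosing, I will prepare both lines in one buffer, titrate the nuclease and compare 3′UTR fractions where gradients and footprint lengths show matching digestion. The salt effect rests on one lab's evidence, with mixed findings elsewhere, so I will also check it by running A at both concentrations.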